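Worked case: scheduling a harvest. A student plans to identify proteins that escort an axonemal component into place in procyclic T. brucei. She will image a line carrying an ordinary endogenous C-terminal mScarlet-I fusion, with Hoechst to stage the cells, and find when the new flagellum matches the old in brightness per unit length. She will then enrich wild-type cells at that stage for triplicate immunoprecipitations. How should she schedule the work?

Notice that the sampling window is chosen in one kind of cell and used in another. Such a transfer fails if the alteration that makes an event visible also moves it in time.

The imaging line differs from wild type both in its tag and in its 3′ untranslated region (UTR), a regulatory element that ordinary C-terminal tagging replaces. If the fusion loads during assembly while the native protein loads afterwards, the student will harvest too soon. All three preparations could miss the escorts.

The risk is real, though of unknown frequency. For two related T. brucei proteins, C-terminal fusions reach the axoneme but lose the normal excess in the old flagellum that signals late addition. Altered regulation or disturbed protein contacts may be responsible. Matching brightness consequently dates the arrival of the fusion alone.

Her schedule should begin with two transfections, the planned one and an N-terminal mScarlet-I fusion retaining the native 3′ UTR. In each line she should subtract background, divide the posterior, new flagellum's intensity per unit length by the old one's, and plot the ratio against new flagellum length. If both curves lie near one, she can harvest during flagellar growth. If only the N-terminal curve stays low, she should suspect later loading. Since either tag can perturb a protein, she should then stain wild-type cells with an antibody, and fix the harvest stage from that result before booking mass spectrometry.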